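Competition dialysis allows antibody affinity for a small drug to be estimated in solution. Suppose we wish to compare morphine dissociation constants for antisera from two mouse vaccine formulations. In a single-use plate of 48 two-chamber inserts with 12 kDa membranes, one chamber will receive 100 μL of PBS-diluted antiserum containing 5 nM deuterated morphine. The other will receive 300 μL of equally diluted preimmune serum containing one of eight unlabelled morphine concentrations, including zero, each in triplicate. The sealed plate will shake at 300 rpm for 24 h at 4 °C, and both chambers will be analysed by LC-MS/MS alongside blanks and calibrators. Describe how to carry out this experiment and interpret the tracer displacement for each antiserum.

Your preimmune chamber reports free morphine, while the immune chamber reports free plus bound. Equal serum dilution should largely cancel nonspecific binding and ionisation effects. Tracer and competitor start on opposite sides, so incomplete equilibration would not cancel. However, morphine is only 285 Da, and small shaken chambers typically equilibrate within hours. Even with diffusion roughly halved in the cold, 24 hours should suffice.

Antibody concentration will not necessarily match between your antisera. More sites require more competitor, so raw displacement midpoints can differ at equal affinity. Your measurements of both chambers let you account for this. Also check your highest unlabelled standard for signal in the tracer channel, since natural heavy isotopes can contribute at micromolar concentrations. That contribution would distort the bound fraction, though mainly at the top of the curve.

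You can run the design as planned. First find dilutions that bind roughly half the tracer, and confirm that antibody-free inserts reach equal concentrations by 24 hours. Do this separately, because two antisera at eight concentrations in triplicate fill all 48 inserts. Choose competitor concentrations bracketing the expected affinity, remembering that, averaged over 400 μL, competitor falls to three quarters of its loaded concentration and tracer to 1.25 nM. After dialysis, process equal aliquots from both sides identically, using an internal standard distinct in mass from your tracer.

Subtract the preimmune-side tracer concentration from the immune-side value to obtain bound tracer. Multiply the tracer's bound-to-free ratio by total free morphine, labelled plus unlabelled, to obtain total bound, then fit bound against free for Kd and site concentration. Tracer excess should fall towards zero as competitor rises. The antiserum whose bound-to-free ratio falls at lower free morphine has the higher affinity, and you should report each Kd as an apparent average for a polyclonal mixture.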